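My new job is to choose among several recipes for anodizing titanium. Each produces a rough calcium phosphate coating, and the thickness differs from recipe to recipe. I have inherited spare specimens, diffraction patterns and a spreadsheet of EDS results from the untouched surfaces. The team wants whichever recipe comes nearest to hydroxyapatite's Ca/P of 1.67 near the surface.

Sorting this spreadsheet could give me the wrong winner. Face-on ratios may sit as much as about 0.5 above section values, with a different gap for each recipe. I need polished cross-sections, which let me choose the depth on a flat face.

I will run at least three line scans per recipe and divide mean calcium by mean phosphorus, in atomic percent, over the outermost 2 µm. I will trim away resin, voids and any inner layer. Since absolute accuracy remains unproven, I will check my ranking against diffraction and report both measurements.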